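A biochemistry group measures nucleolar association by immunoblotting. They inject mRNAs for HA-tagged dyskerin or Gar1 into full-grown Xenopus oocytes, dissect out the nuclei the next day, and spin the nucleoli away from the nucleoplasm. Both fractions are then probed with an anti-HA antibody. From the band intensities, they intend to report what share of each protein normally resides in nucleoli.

Measure tagged dyskerin in embryos, and probe the oocyte fractions for the endogenous protein too. The reason follows from how a tag reaches the pellet.

Suppose nucleoli contain N filled sites at injection. Occupants leave with rate constant k, and tagged molecules make up a constant fraction f of the free pool. By time t, replacement has installed fN(1 − exp(−kt)) tags. If M new sites are also built, then:

Bound tag ≈ f[N(1 − exp(−kt)) + M].

Normal residence depends on N. Yet when kt and M are small, bound tag approaches zero even though every site holds the protein. More mRNA cannot push f beyond one. A partner with larger k labels well, so Gar1 cannot validate a dyskerin negative.

The practical solution is to raise M by using dividing cells. Inject roughly 100–500 pg into one-cell embryos, fractionate after gastrulation, and confirm nucleolar recovery with fibrillarin.

Fluorescent dyskerin accumulates in embryonic nucleoli but not detectably in oocyte nucleoli, which fits this model, although k is unmeasured. Finding native dyskerin in pellets lacking the tag would support it.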